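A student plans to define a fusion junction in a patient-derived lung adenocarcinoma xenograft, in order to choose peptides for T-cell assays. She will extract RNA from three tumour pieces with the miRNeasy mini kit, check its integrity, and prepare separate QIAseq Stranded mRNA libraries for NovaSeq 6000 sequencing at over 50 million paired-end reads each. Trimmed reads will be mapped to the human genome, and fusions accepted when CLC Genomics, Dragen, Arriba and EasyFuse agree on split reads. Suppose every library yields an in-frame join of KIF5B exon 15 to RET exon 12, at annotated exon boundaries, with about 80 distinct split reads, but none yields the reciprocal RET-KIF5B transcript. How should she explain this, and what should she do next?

Let's first ask whether the junction could be manufactured. Template switching and stray ligation produce rare chimeras, usually with scattered breakpoints. Here we have about 80 distinct split reads in each of three separate libraries, all joining the same annotated exon boundaries in frame. Misalignment could fool several callers at once, but KIF5B and RET are not close homologues, and this is a well-known lung adenocarcinoma fusion. An artefact is very unlikely.

Could we simply have missed the reciprocal? With roughly 240 forward junction reads in total, a reciprocal transcript at a tenth of that abundance would give about 24, assuming similar coverage. Finding none suggests it is absent or very scarce.

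That is what we would expect biologically. The fusion usually arises through an inversion of chromosome 10, placing the RET kinase domain under the active KIF5B promoter. The reciprocal would depend on the RET promoter, which is largely quiet in this tissue, and it may also have been lost during rearrangement. RNA alone cannot distinguish those explanations, and neither weakens the call.

She should accept KIF5B exon 15 to RET exon 12 as the expressed fusion, confirm its sequence by junction-spanning RT-PCR and Sanger sequencing, and translate it. She can then list 8- to 11-residue peptides crossing the junction, discard any matching normal human proteins, and rank the rest against the patient's or donors' HLA alleles. T-cell assays should include the corresponding wild-type peptides, and no reciprocal peptides are needed.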